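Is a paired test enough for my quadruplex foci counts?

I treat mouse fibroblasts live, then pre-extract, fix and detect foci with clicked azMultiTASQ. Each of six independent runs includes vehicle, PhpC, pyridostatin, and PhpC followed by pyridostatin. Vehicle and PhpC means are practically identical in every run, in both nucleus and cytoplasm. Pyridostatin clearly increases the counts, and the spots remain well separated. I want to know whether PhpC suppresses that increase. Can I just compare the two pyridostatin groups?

Yes, that comparison answers your question.

It goes wrong when PhpC shifts the starting count. With your staining protocol, PhpC alone can add foci, mainly in the cytoplasm, although the evidence is too narrow to say how widely this happens. When it does, the combination may stay high even though pyridostatin has contributed less, and each pyridostatin group has to be judged against its own background.

You have already measured that background, and it matches vehicle in both compartments in every run. Dividing the two groups by practically the same number would leave their ratio unchanged, so you can proceed in the ordinary way.

1. Use one detection threshold for all conditions within a run, and leave out the nucleoli. Draw cell boundaries by hand wherever faint cytoplasm defeats the software.
2. Calculate the mean foci per cell for each condition and run, keeping nuclear and cytoplasmic values apart. Your sample size is six, because cells from the same run are not independent replicates.
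3. In each run, divide the mean for PhpC plus pyridostatin by the mean for pyridostatin alone, and take the logarithm.
4. Test those six values against zero with a one-sample t-test. This is equivalent to a paired t-test on the logged means.
5. Back-transform the average and its confidence limits. A ratio below one, with an interval that excludes one, indicates suppression. A wide interval spanning one leaves the matter open.
6. Plot all four conditions, so readers can see the induction and the matching controls.

Since your spots are well separated, merging is unlikely to distort the result. If the combination is lower, you can say that PhpC suppresses the pyridostatin response, which is consistent with the foci depending on quadruplex folding. Keep the PhpC-only coverslip in future work, particularly if you change the cell line or staining procedure.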